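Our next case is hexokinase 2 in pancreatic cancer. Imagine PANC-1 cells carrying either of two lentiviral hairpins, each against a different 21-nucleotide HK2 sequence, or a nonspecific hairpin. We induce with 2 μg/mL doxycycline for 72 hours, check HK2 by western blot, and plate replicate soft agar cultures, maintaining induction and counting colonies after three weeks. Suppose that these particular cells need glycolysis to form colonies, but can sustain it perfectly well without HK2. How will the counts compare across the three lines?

Let's follow one cell. Doxycycline arrives, the hairpin switches on, and HK2 dwindles over three days. Glucose keeps entering and, on our premise, keeps being phosphorylated, presumably by HK1. We then trypsinise the cell and set it in agar, where it needs glycolysis to grow. It still has that, and continued induction keeps HK2 low as it divides.

Could our hairpins remove HK1 too? The genes are related, but strong silencing generally needs a near-perfect match, and related proteins can have quite different coding sequences. Two separate 21-nucleotide targets would both have to suppress HK1 enough to limit flux. That is unlikely, and a quick alignment would reveal any close match.

Our cell also spends over three weeks in doxycycline, which can slow mitochondrial translation and increase reliance on glycolysis. At 2 μg/mL we expect a modest effect, shared by the control cell, and all three lines can sustain glycolysis.

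So we expect about the same colony count in all three lines, even with clear HK2 loss on the blot for both targeting hairpins. The cells need the pathway, but they can run it without this particular enzyme.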